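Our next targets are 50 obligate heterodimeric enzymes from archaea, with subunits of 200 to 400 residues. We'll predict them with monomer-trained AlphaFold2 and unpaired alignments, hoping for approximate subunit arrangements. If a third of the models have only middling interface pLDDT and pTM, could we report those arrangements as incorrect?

That verdict would rest entirely on how sure the software feels, and an unsure predictor may be either partly right or quite wrong. You could end up dismissing sound arrangements.

For transient heterodimers, interface energy can tell those cases apart better than confidence, probably because wrong poses have little contact. Even there labs report mixed results, and for obligate pairs it is only a suspicion, since their wrong models might pack extensively.

Test it on solved obligate heterodimers. Model them identically, apply Rosetta FastRelax with fixed-strength coordinate constraints on backbone and side chains, and compute REF15 cross-interface energy with InterfaceAnalyzer. See whether it separates near-native from wrong models better than interface pLDDT does. Fit your own cutoff, as the −16 Rosetta units used for transient pairs may not suit larger interfaces, and report the doubtful third as unresolved until then.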